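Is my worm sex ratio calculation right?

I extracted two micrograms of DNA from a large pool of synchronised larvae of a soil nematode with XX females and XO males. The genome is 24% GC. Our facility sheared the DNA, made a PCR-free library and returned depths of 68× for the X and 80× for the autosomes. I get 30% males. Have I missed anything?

Your library is PCR-free, which removes the main worry with such an AT-rich genome. Amplification can deplete a slightly AT-richer X enough to mimic males. Amplified Strongyloides ratti females can read near 0.7, so libraries like those need a female baseline first.

Yours skipped that step, so use the ordinary calculation. The ratio is 68/80 = 0.85, and 2(1 − 0.85) gives 30% males, provided larvae contribute similar amounts of DNA. Reports on coverage bias vary, so check that autosomal depth is roughly flat against GC, then report your figure.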